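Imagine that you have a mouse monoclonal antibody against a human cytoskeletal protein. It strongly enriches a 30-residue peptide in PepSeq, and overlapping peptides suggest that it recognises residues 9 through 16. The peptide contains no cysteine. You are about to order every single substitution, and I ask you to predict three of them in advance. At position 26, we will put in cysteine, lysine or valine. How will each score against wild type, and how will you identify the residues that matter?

Many of you will say that nothing changes so far from the epitope. Others will say that cysteine wins, because two peptides can join and engage both antibody arms. Your best prediction is that cysteine loses. In this assay, a lone cysteine tends to pull enrichment down wherever you put it. For lysine and valine, you cannot call the direction, and you should not promise a small change. Context alone can move a score severalfold.

So how do we find the important residues? First, sharpen the boundaries by trimming each end, adding alanine, glycine, serine and threonine at the other end to hold the length at 30. Then run all 19 replacements at every position in triplicate, with wild type and many nonbinding peptides.

Next, turn your counts into reads per million. Put peptides into bins according to their abundance in buffer-only controls, and subtract from each its own control mean. To get Z, subtract the bin mean from that value and divide by the bin standard deviation, calculating both from the bin's 95% highest-density interval.

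Now comes the part to remember. Collect the flanking variants by the amino acid you introduced, and lay them beside the wild-type range. The median ratio of cysteine Z to wild-type Z gives your penalty. The scatter among everything else tells you what context can do.

Only then should you call critical positions, and never from cysteine alone. With a parent this strong, you might require at least 12 of 19 replacements to average below a Z of 5. Check that your calls sit inside the trimmed epitope, and use surface plasmon resonance for affinity claims that matter.

Measure that penalty yourselves, because few antibodies have been examined and disulfides remain an untested explanation. Do not assume it carries over to reducing buffers, parents with cysteine, folded proteins or other platforms.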